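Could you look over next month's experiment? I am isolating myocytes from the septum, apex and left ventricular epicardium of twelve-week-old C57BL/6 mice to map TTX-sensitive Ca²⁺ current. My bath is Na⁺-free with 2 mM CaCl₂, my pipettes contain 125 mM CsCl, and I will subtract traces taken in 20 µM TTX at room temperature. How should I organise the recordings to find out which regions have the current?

Replace your pipette Cs⁺ with impermeant N-methyl-D-glucamine (NMDG⁺) before you start. Cs⁺ passes outward through cardiac Na⁺ channels, so it remains in the TTX difference trace and opposes Ca²⁺ influx. It can make the apex look as though it has no inward current at all. K⁺ has the same drawback.

First, prepare 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Expect to need nearly equimolar HCl to reach pH 7.3, and keep the osmolality slightly below the bath's. Make sure your bath is also free of Cs⁺ and K⁺.

Next, record all three regions with identical solutions. Allow time for dialysis, hold at −100 mV, and test every 5 mV from −90 to −25 mV. Perform your planned subtraction and compare complete curves in pA/pF. If any cell gives an outward difference, check for drift and dialyse longer.

Finally, confirm that the inward current vanishes with holding at −50 mV but survives 100 µM Ni²⁺ and 1 µM verapamil. Evidence for unmasking is thin and covers septum and apex, so treat the epicardium as an open question.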